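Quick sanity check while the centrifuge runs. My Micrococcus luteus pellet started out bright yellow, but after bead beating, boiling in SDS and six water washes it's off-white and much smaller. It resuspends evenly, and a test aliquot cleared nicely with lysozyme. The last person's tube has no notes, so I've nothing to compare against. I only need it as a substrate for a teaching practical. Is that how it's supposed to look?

Yes, that's how it should look. The yellow comes from carotenoids in the membrane, which hot SDS strips away, and the pellet shrinks because you've removed the cell contents and most of the protein. An off-white material that resuspends evenly and clears with lysozyme is just what you want, and it needs no further purification for teaching. If the last wash didn't foam when shaken, you're done washing.

For the practical, suspend it in 50 to 100 mM potassium phosphate, pH 6.2, to an absorbance of about 0.6 to 0.8 at 450 nm. Try a few lysozyme dilutions beforehand and pick one that gives a steady fall of roughly 0.02 to 0.04 per minute, which students can easily follow for five minutes. Include a cuvette without enzyme, and have them mix the stock before pipetting because the walls slowly settle.

Freeze the rest in water at minus 20 °C, in aliquots sized for one class, with the working dilution on the label.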